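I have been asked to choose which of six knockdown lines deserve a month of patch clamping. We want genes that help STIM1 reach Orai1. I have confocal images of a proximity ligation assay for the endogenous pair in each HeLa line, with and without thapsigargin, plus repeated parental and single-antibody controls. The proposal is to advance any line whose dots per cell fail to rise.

Clustering proteins can give larger dots without giving more of them. A line with a flat count might therefore respond normally, and we would patch the wrong cells. Before opening the knockdown images, I will measure count, mean dot area and integrated intensity in the controls, using one threshold per experiment and leaving large dots unsplit. Whichever most reproducibly separates stimulated from resting parental cells becomes my readout, and I will rank lines by its change. Labs disagree about whether counts rise, for untested reasons, so our own controls must decide.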